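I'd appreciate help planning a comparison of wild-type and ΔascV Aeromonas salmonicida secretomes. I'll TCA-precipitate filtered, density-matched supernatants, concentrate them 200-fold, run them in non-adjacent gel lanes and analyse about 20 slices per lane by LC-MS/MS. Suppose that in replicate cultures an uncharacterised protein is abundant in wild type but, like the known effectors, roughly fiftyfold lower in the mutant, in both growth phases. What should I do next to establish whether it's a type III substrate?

The protein must first be made, and whatever is not exported stays in the discarded pellet. A fiftyfold drop could therefore reflect reduced synthesis, since blocking type III secretion can repress co-regulated genes. This is a real alternative, and the pellets can resolve it.

After export, the protein could be degraded, stick to the filter, escape precipitation or fail to redissolve. These losses should be similar between strains and are unlikely to produce a reproducible fiftyfold difference that tracks the known effectors.

At the gel and column, wild-type material could carry over into mutant samples. About 2% would explain the whole residual signal, which is conceivable on the column though unlikely across separated lanes. However, carryover would only shrink the true difference, so it cannot undermine the candidate. Running mutant samples first, with blanks, would suffice.

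The protein is thus a strong candidate. The next step is to immunoblot a tagged version, expressed from a secretion-independent promoter, in pellets and supernatants of wild type, ΔascV and an ascV-complemented strain, alongside a cytoplasmic lysis marker. Production in all three, with export lost in the mutant and restored by complementation, would establish type III-dependent secretion. An N-terminal CyaA or β-lactamase reporter assay, with the candidate placed ahead of the reporter, would then test translocation into fish cells.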